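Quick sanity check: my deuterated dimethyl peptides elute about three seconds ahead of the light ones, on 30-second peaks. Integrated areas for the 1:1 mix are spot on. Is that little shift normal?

Yes, that's normal. Deuterated peptides are retained slightly less strongly on reversed-phase columns, so they elute a little early, and three seconds on a 30-second peak is typical for dimethyl labels. Your 1:1 areas show that the integration is handling it, so carry on.

Keep quantifying from areas, with boundaries wide enough to cover both peaks, because a single scan will favor heavy on the leading edge and light on the tail. Peptides containing lysines carry more deuterium and may shift a bit further, which is also expected.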